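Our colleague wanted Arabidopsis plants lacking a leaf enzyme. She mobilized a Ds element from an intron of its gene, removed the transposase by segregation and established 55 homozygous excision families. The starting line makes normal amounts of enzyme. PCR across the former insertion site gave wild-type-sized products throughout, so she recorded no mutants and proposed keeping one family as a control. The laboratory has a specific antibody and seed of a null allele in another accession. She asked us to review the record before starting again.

Sizing a product across the excision site is the customary screen, but it detects only sizeable changes between the primers. A few altered bases, or a lesion elsewhere in the gene, can leave the band looking normal while protein production fails. These families have therefore not yet been tested for the property she wants, and none is ready to serve as a control.

1. Validate the antibody on leaf sections, confirming that the null loses the signal.
2. Stain all 55 families, with the starting line and the null in every batch. This step matters most, and no family should be skipped because of its band.
3. Collect unsaturated images and define S as mean tissue intensity minus background in the same image. Calculate the remaining fraction as (S_family − S_null)/(S_start − S_null). Set the cutoff from variation among starting-line plants, and retain families that are reproducibly low. Release normally staining families only if nothing else suggests a lesion.
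4. Cross candidates to the null. Compare staining and any measurable phenotype in the progeny with the corresponding heterozygous controls. Keep those that fail to complement, and test rescue with a cDNA transgene.
5. Sequence the complete locus, including every intron. Compare it with the starting line and an excision family with normal protein and phenotype, because the reference genome alone cannot separate new changes from existing polymorphisms.
6. If only a small noncoding change appears, examine its conservation in related species. Keep a genetically confirmed allele however innocent its sequence seems.

The warning derives from one Drosophila allele, and her staining will show whether it applies to these plants. Complementation and rescue implicate the gene without proving a particular change causal, since a rearrangement could go unnoticed. Blank staining may also mean a strong hypomorph, while inactive enzyme may still stain. She should confirm key findings with an independent allele.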